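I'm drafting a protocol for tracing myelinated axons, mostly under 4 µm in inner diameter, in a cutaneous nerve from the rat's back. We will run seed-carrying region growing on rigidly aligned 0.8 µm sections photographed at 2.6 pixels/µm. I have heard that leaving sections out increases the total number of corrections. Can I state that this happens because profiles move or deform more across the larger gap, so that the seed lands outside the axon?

You can call that the likely explanation, but "because" alone claims too much. The increase itself needs no qualification: in such material, total stops climb by about a third at 1.6 µm and by nearly half at 2.4 µm, with the extra failures per step outweighing the steps saved.

Specify tracing at the full 0.8 µm sampling, and write, "Omitting sections increases manual corrections, most likely because greater displacement or deformation between images causes seeds to miss small axon interiors."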